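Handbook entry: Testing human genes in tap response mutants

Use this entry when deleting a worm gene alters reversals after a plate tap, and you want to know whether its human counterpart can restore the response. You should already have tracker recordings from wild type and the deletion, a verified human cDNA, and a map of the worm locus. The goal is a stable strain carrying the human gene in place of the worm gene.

1. Assemble native promoter, GFP::T2A, in-frame human coding sequence with a stop, unc-54 3′ UTR, and a loxP-flanked neomycin resistance and pharyngeal GFP cassette. This choice matters most. Simply placing cDNA between the native promoter and native UTR can give full-length mRNA without rescue, even for a capable protein.

2. Cut just past the start codon, with roughly 500 bp arms flanking the worm reading frame, so that repair replaces it.

3. Retain the cassette. It simplifies crosses, and nobody has isolated which feature makes this design work.

4. Repeat the edit without the human sequence to obtain a matched null.

5. Record both strains and wild type on one day, looking for recovery well beyond plate scatter. Support comes only from PTEN at daf-18, so your gene needs its own check.

6. If responses remain mutant, try an overexpression array in the relevant tissue, because RT-PCR cannot establish adequate expression. Array rescue argues for redesigning the insertion.

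Do not use this design when native 3′ UTR regulation is essential or under study.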